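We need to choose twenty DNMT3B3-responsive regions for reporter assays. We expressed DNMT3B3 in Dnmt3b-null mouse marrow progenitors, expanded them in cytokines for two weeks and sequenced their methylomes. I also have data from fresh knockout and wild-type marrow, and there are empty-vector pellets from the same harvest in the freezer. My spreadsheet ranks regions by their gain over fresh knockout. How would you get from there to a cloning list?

Sequence the empty-vector pellets before you clone anything. Dnmt3b-null progenitors still make DNMT3A, and they recover part of their lost methylation during expansion, probably because culture keeps that enzyme plentiful. Your ranking adds this recovery to the effect of DNMT3B3, so some top regions may owe little to your construct.

Keep the regions defined by fresh knockout (M) versus fresh wild type (W). For each, obtain the empty-vector mean, C, and test treated minus C across mice, correcting for multiple testing. Rank the convincing regions by that difference, and list (treated − C)/(W − C) beside it as the share of the remaining defect repaired. Set aside regions where C already approaches W, because the ratio becomes unstable there.

Expect smaller gains than your spreadsheet shows, and accept fewer than twenty regions if necessary. The size of the background recovery is poorly established, so let your pellets supply it. Before investing in reporters, you can also test DNMT3B3 in Dnmt3a-null cells, where it should fail because it works through DNMT3A.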